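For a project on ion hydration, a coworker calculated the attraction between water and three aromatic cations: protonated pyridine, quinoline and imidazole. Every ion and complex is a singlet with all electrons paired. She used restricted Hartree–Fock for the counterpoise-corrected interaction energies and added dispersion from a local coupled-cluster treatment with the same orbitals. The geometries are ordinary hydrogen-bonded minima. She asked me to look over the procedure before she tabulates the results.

An HFLD energy has two separable parts, and only the dispersion part demands a restricted determinant. That matters for radicals, where unrestricted and restricted Hartree–Fock energies differ, and the unrestricted one is the better default unless spin contamination is strong. Her cations, however, were formed by protonation and have no unpaired electrons. For ordinary closed-shell species like these, an unrestricted calculation normally returns the restricted solution, leaving no reference to choose between. I told her to keep E_RHF(complex) − ΣE_RHF(fragments) + E_disp and tabulate the values as planned.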